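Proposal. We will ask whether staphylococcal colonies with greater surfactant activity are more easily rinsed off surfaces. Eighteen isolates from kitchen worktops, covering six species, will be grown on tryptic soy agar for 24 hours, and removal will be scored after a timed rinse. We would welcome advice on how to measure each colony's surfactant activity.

Review. With six species, the substances being compared may vary in ways that affect a readout independently of activity, giving some an unearned advantage. Pectin assays offer a warning: an apparent enzyme preference for methylation may really reflect shorter chains, although that link is correlational.

The customary oil halo would favour your most mobile surfactants. Poorly soluble phenol-soluble modulins probably remain at the colony, exactly where you care about them, so you could miss a real association with rinsing.

Because halos alone can put staphylococci in the wrong order, please pair them with drop spreading. Vortex each unsprayed colony in 500 µL of water, place 20 µL on Parafilm, and record the diameter at one minute against water and 1% SDS. Report both assays, with drop diameter as your measure of colony activity.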